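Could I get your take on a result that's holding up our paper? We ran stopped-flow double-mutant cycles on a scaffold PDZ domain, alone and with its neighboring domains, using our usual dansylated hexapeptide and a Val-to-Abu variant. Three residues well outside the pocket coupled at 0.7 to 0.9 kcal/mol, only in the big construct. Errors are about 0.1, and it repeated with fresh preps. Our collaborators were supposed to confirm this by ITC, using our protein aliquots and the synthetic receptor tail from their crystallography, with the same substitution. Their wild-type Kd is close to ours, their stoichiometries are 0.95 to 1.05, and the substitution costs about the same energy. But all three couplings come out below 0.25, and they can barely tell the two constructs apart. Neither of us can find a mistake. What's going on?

My best bet is that both measurements are right and the peptides behave differently, assuming their tail is longer and unlabeled. Coupling belongs to the whole complex, so extra residues can weaken distal couplings and make the constructs look alike. Alternatively, your dansyl group may touch a neighboring domain, creating couplings only in the big construct. Matching wild-type Kds excludes neither possibility.

Less likely, your koff/kon misses a conformational step that ITC includes. Look for slow phases, and compare kinetic Kds with equilibrium fluorescence titrations, trusting the latter if they disagree. Also match temperature, pH and salt between labs.

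The quickest test is to repeat your strongest cycle in the big construct by competition, using unlabeled, N-acetylated hexapeptides and their tails, each as Val and Abu. Measure the probe's Kd for each protein and fit an exact competition model. If both unlabeled pairs lose the coupling, the dye is responsible. If only the hexapeptide keeps it, length matters. If both keep it, suspect the methods or conditions, and have your collaborators run your dansylated pair by ITC. Check that their weakest double mutants had c values above about 5, with stoichiometry fitted freely.

I'd hold the claim until you've compared all three residues and a near-zero control in both constructs at both lengths. A length effect is publishable as specific to the hexapeptide complex, without assuming either map is the true one, but a dye effect means rebuilding the conclusions around unlabeled peptides.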